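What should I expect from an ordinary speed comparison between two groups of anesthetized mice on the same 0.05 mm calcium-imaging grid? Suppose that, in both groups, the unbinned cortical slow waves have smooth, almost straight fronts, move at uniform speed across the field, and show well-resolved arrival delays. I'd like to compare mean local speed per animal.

Expect a sound comparison. Rankings can flip with pixel spacing, and you would check by downsampling in stages if fine maps were irregular, delays were barely resolved, or fronts looked straight only after binning. Yours are smooth and nearly planar at full resolution, with uniform speed and clear delays in both groups. Such a front has essentially the same arrival-time slope over short and long distances. Go ahead with your per-animal comparison on the common grid, and give the pixel size in your methods.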